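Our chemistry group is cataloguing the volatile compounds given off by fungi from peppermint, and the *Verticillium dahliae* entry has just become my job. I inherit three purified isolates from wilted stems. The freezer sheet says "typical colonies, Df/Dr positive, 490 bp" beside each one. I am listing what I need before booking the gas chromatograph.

Identity comes first, or I could file another fungus's chemistry under this name. That amplicon can also come from *V. isaacii*, *V. longisporum* A1/D1 and especially *Gibellulopsis nigrescens*, whose similar appearance and overlapping host range make "typical colonies" little comfort.

So I need an ITS1/ITS4 sequence per isolate, aligned with authenticated *Verticillium* and *G. nigrescens* sequences in a tree rooted on *Gibellulopsis*. I'll keep isolates that cluster with *V. dahliae* and lack the 310 bp A1f/A1r product that my *V. longisporum* control must show. Meanwhile, all three names stay provisional.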